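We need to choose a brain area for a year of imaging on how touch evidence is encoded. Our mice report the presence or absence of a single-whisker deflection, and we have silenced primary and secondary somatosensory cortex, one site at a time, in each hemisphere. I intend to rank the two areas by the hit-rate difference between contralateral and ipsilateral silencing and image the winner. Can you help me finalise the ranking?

Hold the ranking until you have silenced each area bilaterally. Your score could reward whichever area most disturbs the decision, since contralateral silencing can discourage "yes" reports while ipsilateral silencing encourages them. An area supplying little touch evidence could win.

1. For each area, interleave contralateral, ipsilateral and simultaneous bilateral silencing with off-brain light and no-laser trials. Cover amplitudes from zero upward.

2. Equalise light per site and measure suppression, so that uneven silencing does not decide the outcome.

3. Estimate bias, b0, and sensitivity, b1, from P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))), comparing each condition with no laser.

4. Check that opposing unilateral changes in b0 and false alarms vanish bilaterally. Do this separately for each area, because findings are inconsistent across labs and cancellation may not generalise.

5. Where bias cancels, rank by the bilateral loss of b1, with intervals across mice.

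Those losses may be far smaller than your present scores suggest. If you cannot distinguish them, choose your imaging target on other grounds.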